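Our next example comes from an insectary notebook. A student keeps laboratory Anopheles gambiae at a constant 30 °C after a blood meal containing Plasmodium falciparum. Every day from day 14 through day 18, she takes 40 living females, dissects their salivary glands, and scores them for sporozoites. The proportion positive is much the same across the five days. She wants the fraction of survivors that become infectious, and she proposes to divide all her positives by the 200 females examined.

A hasty answer here could come out about seven times too low. You see 30 °C, you remember that heat ruins established infections, and you mark her percentage down. Let us ask when that adjustment belongs.

It belongs when someone counts oocysts and uses them to predict infectiousness. In this laboratory pairing, almost all mosquitoes with oocysts go on to have gland sporozoites at moderate temperatures. Above 28 °C that share collapses, and at 30 °C it is roughly a seventh, though that figure rests on limited evidence. An oocyst count comes too early to register the loss.

Now, which organ did she dissect? She looked at the glands. Any infection that stalled in the midgut is already among her negatives. Adjusting would count that loss twice, so we go ahead exactly as she proposed.

First, confirm the timing. At this temperature, successful infections have mostly finished developing by about day 11. She began on day 14, and her daily proportions are level, so she is sampling the plateau.

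Second, add the positives across the five days. Each female was dissected only once, so nobody is counted twice.

Third, divide by 200. Every female examined stays in the denominator, because the question concerns all survivors, whether or not infection ever took hold.

Fourth, attach a binomial confidence interval. A Wilson interval is a sensible choice, since it behaves well when positives are few.

Finally, say what the number describes. It is the share of surviving females with gland sporozoites, in this colony, at this constant temperature. Survival is a separate calculation, and the chance that a bite transmits infection is a separate measurement.

Would oocyst counts add anything? They would tell her at which stage the losses happened. But she asked how many survivors end up infectious, and her simple proportion answers that.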